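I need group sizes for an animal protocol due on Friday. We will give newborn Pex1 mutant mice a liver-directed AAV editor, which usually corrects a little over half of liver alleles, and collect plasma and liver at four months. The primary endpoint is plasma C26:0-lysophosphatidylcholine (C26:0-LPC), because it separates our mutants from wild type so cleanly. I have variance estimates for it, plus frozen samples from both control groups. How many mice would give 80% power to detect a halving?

Change the endpoint before sizing the groups. Expect roughly no reduction in C26:0-LPC at four months, even if the liver recovers. More mice cannot reveal a halving that does not happen.

Measuring it in liver will not help. This small pool depends on phospholipid synthesis, remodeling, clearance and possibly supply from uncorrected tissues, and it can stay high while total hepatic C26:0 normalizes.

Make plasma phytanic acid or total hepatic C26:0 primary, since both should approach wild type. Avoid total plasma C26:0, which should fall only mildly.

Assay your frozen controls for the new endpoint to estimate its standard deviation, s. Set d to the smallest worthwhile change, perhaps half the gap between genotypes. For 80% power at a two-sided 5% level, you need about 16 × (s/d)² mice per group. Refine that with a t-based calculation and allow for losses.

Keep C26:0-LPC as a secondary endpoint, with editing, ABCD3 and histology from the same animals. Evidence for its persistence covers only one mouse model to about four months, so this lets you check it in your colony.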